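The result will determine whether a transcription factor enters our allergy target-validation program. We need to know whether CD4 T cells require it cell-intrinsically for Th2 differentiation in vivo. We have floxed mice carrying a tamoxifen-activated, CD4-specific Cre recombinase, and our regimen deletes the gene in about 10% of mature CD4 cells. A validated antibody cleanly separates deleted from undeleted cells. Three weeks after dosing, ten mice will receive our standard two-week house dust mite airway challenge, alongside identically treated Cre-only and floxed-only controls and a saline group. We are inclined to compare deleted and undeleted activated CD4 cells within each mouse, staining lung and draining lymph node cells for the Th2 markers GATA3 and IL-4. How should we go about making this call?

Deletion in only 10% of CD4 cells would probably leave overall airway inflammation unchanged, but that suits a question about intrinsic function. The other 90% should sustain a normal Th2 environment, so deleted and undeleted cells will share antigen, cytokines and tamoxifen exposure. A defect confined to deleted cells would then be one that their neighbors cannot rescue, and the antibody allows it to be read cell by cell.

Cell numbers could be limiting, although the arithmetic is reassuring. If a sample yields 5,000 activated CD4 cells, about 500 would be deleted. A Th2 frequency of 20% among those would carry a sampling error of roughly two percentage points, so ten paired comparisons should reveal a substantial requirement.

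Cre activity or the floxed allele could affect differentiation independently of gene loss. The three-week interval allows acute tamoxifen and Cre effects to subside, while the Cre-only and floxed-only groups should expose broad lasting effects. Deletion also precedes the first allergen exposure, so the experiment tests differentiation rather than maintenance of an established response.

The activation gate needs more care. If the factor is required for priming, expansion or survival, deleted cells might rarely enter that gate, and those that do could look normal. Th2 percentages alone would then miss an important defect. The naive population in the same mouse supplies a reference, since a fall from 10% deleted among naive cells to 2% among activated cells would reveal that loss.

The within-mouse comparison is very likely to give an interpretable answer and should be the primary analysis, with the single precaution of recording the deleted fraction in naive as well as activated cells. Advance the factor if deleted activated cells consistently show lower GATA3 and IL-4 positivity than their undeleted neighbors while the control strains respond normally. Depletion alone would suggest a broader role in activation or fitness, whereas normal representation and normal markers would argue against an intrinsic requirement in this model.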